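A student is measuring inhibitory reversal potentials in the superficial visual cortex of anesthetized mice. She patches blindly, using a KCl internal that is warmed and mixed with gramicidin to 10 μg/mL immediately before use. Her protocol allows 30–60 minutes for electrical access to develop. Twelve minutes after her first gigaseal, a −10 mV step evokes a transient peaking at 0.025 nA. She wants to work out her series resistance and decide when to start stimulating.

Ohm's law gives Rs = 10 mV / 0.025 nA = 400 MΩ. Pores conduct in parallel, so N pores of conductance g give Rs ≈ Rpipette + 1/(Ng). Less gramicidin makes N grow more slowly, delaying the fall.

With warm, fresh solution at 80 μg/mL, usable cortical patches open within about 10 minutes in vivo, and waiting on those still above 100 MΩ reportedly gains nothing. Her pipette holds one eighth of that concentration, so a high reading now does not imply failure. She should keep her 30–60 minute allowance and stimulate once Rs settles at a usable level.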